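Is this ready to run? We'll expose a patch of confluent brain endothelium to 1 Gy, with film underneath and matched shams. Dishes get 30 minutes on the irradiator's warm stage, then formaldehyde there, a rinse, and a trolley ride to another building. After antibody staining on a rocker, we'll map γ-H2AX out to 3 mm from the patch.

The trolley and rocker caught my eye, because both mix the liquid over a monolayer. While cells are relaying a signal, mixing probably sweeps away the messengers that keep it going. That is the likely reason why moving live cultures after partial irradiation can lower distant bystander damage.

It takes living, signalling cells, though, and yours are fixed before they go anywhere. By then the relay has stopped and the γ-H2AX is crosslinked in place, so sloshing buffer can't change which nuclei responded.

Go ahead as written. Take the field border from the film, calculate the percentage of positive nuclei in each distance bin, and subtract the sham percentage.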